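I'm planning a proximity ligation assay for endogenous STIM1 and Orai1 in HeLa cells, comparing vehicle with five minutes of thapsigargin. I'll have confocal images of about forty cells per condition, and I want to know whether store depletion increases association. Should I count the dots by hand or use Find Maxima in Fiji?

Either alone could miss the response, because store depletion can enlarge STIM1–Orai1 dots without detectably increasing their number. Counts can also rise, and labs differ for unknown reasons, so check your own cells. First process resting, stimulated and single-antibody controls together, ideally three independent times. Run Analyze Particles on unsaturated images to get each cell's count, mean dot area (total dot area divided by count) and dot intensity. Before the main experiment, make whichever most reproducibly separates resting from stimulated cells your primary readout, and report all three.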